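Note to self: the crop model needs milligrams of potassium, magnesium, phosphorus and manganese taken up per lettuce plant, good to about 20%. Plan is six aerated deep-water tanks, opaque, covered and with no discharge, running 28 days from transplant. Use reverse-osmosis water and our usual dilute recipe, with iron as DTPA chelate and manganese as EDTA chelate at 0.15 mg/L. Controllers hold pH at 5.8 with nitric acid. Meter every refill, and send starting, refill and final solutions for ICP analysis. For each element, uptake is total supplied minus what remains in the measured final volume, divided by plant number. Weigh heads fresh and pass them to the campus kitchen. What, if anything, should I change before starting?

With covered tanks, no discharge and metered refills, whatever leaves the solution should be in the lettuce, so the plan looks ready. Darkness suppresses algae, nitric acid adds none of your four elements, and measuring the final volume accounts for water loss.

If the numbers proved wrong despite good metering and ICP, something must have left solution without entering the plants. Potassium and magnesium salts are too soluble for that here. Calcium phosphate is unlikely to precipitate in a dilute recipe at pH 5.8, and DTPA should keep iron from removing much phosphorus.

Manganese is less secure. Oxidation by air alone is very slow at that pH, but bacteria can deposit manganese oxides on roots, walls and air stones, and four aerated weeks give them time. EDTA offers incomplete protection because other metals can displace manganese from it. Roots feeding on nitrate can also make their surfaces more alkaline than the controller reads, which favors oxidation.

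Could that exceed your tolerance? Ten liters per plant, for example, would supply 1.5 mg, while a head might contain around half a milligram. Depositing just a tenth of the supply would then inflate uptake by about 30%. All six tanks could share that bias and agree beautifully, and the evidence would have gone to the kitchen.

Keep the solution balance for potassium, magnesium and phosphorus, but get manganese from tissue. Hold back two plants per tank, then dry, weigh and digest them for ICP, scaling to the tank by fresh weight. Analyze heads and rinsed roots separately, treating the root figure as an upper limit because oxides can cling through rinsing. I am confident in the balance for the three major elements. Manganese deposition is only a risk, but it is plausible enough to justify twelve lettuces.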